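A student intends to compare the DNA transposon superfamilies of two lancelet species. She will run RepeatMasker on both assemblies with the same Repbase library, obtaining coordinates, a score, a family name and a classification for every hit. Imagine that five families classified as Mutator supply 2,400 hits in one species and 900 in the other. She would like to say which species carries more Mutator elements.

**Question 1. Do these totals answer her question, provided the scores are high?**

No. A score measures how well a stretch of genome resembles a library entry, and the superfamily name is simply inherited from that entry. Lancelet sequences labelled as Mutator-like elements (MULEs) lack a detectable MULE transposase, as do Repbase's supposedly autonomous zebrafish Mutator entries. She could have thousands of excellent hits without one confirmed Mutator copy, however strictly she filters or merges them.

**Question 2. What must she do before using the name?**

She must test all five families against the MULE catalytic DDE domain. She translates each consensus in six frames and searches trusted transposases from a broad range of MULEs, plus hAT, P and other superfamilies. The five entries stay out of that reference set. So do her controls, known MULEs in both intact and decayed condition, which she searches in the same way. Should the controls also fail, a missing match is no evidence of a wrong label.

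One way to examine candidates further is to add them to a curated DDE alignment using MUSCLE's profile option, then build a maximum-likelihood tree with those that align. She should not insist on terminal inverted repeats, since in real MULEs these run from undetectable to hundreds of bases.

A family without a transposase may be a genuine nonautonomous element. The first thing to try there is a link to a validated family through shared ends, supported by target site duplications of the same length, usually 8–11 bp for MULEs.

**Question 3. Suppose the controls work, one family clearly matches hAT, and four have neither a match nor a link. What does she report?**

A family keeps the Mutator name through a best domain match to MULEs or a clear link to a validated MULE family, and none has either. She moves the first family to hAT and tabulates the other four as unconfirmed. Because zero would assert absence, she writes "none confirmed" for Mutator in both species and drops the claim that one has more.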